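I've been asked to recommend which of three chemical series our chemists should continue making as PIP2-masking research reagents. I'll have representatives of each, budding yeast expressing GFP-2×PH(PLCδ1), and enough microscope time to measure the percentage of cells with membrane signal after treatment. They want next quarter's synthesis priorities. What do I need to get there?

My recommendation depends on what a negative means. Neomycin leaves this probe in place in ordinary yeast, yet reduces labeling when some PIP2 is already gone. I don't know whether our series act that way, but I could end a useful one by imaging only normal cells.

So I need two probe strains, one with galactose-inducible myristoylated p110α to consume PIP2 and one with the kinase-dead version. I'll grow them in raffinose, then give 2% galactose for five hours together with vehicle, candidate or 5 mg/mL neomycin. I'll count with and without propidium iodide-stained cells to catch lysis. Each strain gets its own vehicle reference, since the kinase itself reduces signal. Before accepting a negative, I need neomycin to work and the candidate to permit induction.

I can't promise the chemists sequestration. Whether the probe outcompetes neomycin or depleted cells are just more permeable or delicate is unresolved. Any series that responds only in live depleted cells will stay on the list, with scale-up waiting on binding and lipid assays.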